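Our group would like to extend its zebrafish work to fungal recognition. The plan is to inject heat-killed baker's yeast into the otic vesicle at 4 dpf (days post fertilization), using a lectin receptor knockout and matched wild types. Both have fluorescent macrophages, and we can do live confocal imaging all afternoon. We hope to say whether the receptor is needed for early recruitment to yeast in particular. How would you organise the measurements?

The most important choice is the counting boundary. The vesicle wall is convenient, but after *Mycobacterium marinum* injection at 4 dpf, macrophages accumulate around it over the first five hours and escape an interior count. Whether yeast produces the same distribution is not established, so I would work in this order.

1. Locate the response. Inject wild types with yeast or vehicle, and record stacks from one to five hours afterwards. Include the tissue all around the ear.
2. Choose the region. If the additional macrophages are inside, use the vesicle outline. If many are outside, the first thing to try is a surrounding band that spans the area where yeast-injected larvae exceed vehicle controls. Record interior and band counts separately and add them.
3. Commit to that region before comparing knockouts with wild types. Give each its own vehicle group, because the count will include local residents and cells responding to the injection wound.
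4. Test any band you use. This way of scoring has no validation behind it, so repeat the comparison at other widths and see whether the conclusion stands.
5. If you prefer an interior count, try injecting at 3 dpf and scoring at four hours. That works for *M. marinum*, but look at the surroundings again with yeast.
6. If the knockout recruits poorly, compare macrophage numbers and responses to leukotriene B4. Normal values argue against a depleted or generally immobile population, without proving specificity.
7. Amputate tail fins in uninjected knockouts and wild types at 3 dpf, and count recruits four hours later. Injury assays need not agree. Loss of *cxcr3.2*, for example, causes no detectable defect towards copper sulphate injury, yet reduces recruitment to an amputated tail.

Word the final claim around the stimuli you actually test, and spend your first afternoon mapping the wild-type response.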